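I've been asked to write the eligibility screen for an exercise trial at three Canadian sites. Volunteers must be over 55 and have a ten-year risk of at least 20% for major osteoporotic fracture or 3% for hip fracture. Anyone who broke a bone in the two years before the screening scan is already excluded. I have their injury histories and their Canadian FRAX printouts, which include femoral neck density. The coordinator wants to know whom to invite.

My first thought was to filter the printouts directly. But FRAX gives the same "yes" to one old wrist fracture, a painful vertebral fracture and three separate breaks. It underpredicts for the last two histories despite knowing bone density, so I would turn away people who belong in the trial.

I need a tally of each volunteer's clinically diagnosed low-trauma fractures, leaving out skull, neck, hands, ankles and feet. With a tally of two or more, I'll multiply the major fracture figure by 1.3 and the hip figure by 1.7. A solitary clinical vertebral fracture earns only the major fracture increase, and that 1.3 never stacks. A solitary hip or other fracture earns nothing. Someone with old rib and forearm fractures who prints at 14% and 2.4% therefore becomes 18.2% and about 4.1%, qualifying on hip risk.

This rule should go into the protocol before invitations go out. The 1.7 is imprecise and may be generous for exactly two fractures, so I'll keep the raw scores and check whose eligibility depends on it.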